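A microbiologist whose Listeria isolate types as serogroup IIb by PCR will ordinarily assume that it belongs to lineage I. In fruit packinghouses, though, lineage III can be plentiful, and some of its strains possess the diagnostic gene. Repeating the test repeats the mistake, whereas a tree built from other sequences exposes it.

Gene delivery offers a second example. The synapsin promoter is chosen to confine expression to neurons, but in the newborn gerbil's inner ear it can also be active in most inner hair cells, perhaps owing to high local dose. In both examples the signal is real, and the error lies in supposing that only one group can give it.

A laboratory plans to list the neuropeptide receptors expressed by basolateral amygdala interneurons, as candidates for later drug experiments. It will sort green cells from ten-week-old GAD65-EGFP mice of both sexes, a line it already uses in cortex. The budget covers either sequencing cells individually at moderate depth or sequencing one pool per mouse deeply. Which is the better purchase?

Both options recruit cells by one criterion borrowed from another setting, and such criteria can admit groups that the original survey never met. EGFP is the equivalent of the diagnostic gene, and principal neurons are the equivalent of lineage III or the hair cells. In a pool, their receptors would enter the list as interneuron receptors, sending the drug experiments after the wrong cells. Re-sorting would help no more than repeating the PCR. Moreover, a bacterial isolate can be retyped later, but pooled RNA cannot be traced back to its cells.

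Individual sequencing is therefore preferable. Although this line marks mainly interneurons in cortex, about one green cell in three in the basolateral amygdala appears to be a principal neuron. The cause is unknown and the estimate depends on one antibody, so measure the share locally by staining sections from several mice for CaMKII. Until then, allow 1,500 cells for every 1,000 interneurons wanted. Separate cells expressing Slc17a7 from those expressing Gad1, Gad2 and Slc32a1, compare the excitatory share with the histology, and draw up the receptor list from the confirmed inhibitory cells.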